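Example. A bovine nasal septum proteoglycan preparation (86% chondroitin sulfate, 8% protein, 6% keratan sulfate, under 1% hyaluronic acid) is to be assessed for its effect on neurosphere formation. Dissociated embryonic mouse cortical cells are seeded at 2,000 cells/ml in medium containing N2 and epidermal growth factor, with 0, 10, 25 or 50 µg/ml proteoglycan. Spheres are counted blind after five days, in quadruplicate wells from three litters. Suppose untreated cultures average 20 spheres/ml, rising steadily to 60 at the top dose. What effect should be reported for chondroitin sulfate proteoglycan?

A sphere count responds to how many cells survive, divide and stay together as a floating cluster. Here 20 spheres from 2,000 cells is 1% efficiency and 60 is 3%, so I need to ask what could supply those extra 40 spheres if the proteoglycan had no effect on sphere-forming cells.

My first thought is keratan sulfate, which reaches 3 µg/ml at the top dose, against 43 µg/ml of chondroitin sulfate. To explain the result alone, this minor component would have to triple sphere formation while a roughly fourteenfold excess of chondroitin sulfate did nothing. That is possible, but I have little reason to expect it, whereas chondroitin sulfate proteoglycans are normal components of the neural stem cell niche and modulate growth factor signalling. Moreover, nasal cartilage proteoglycan is mostly aggrecan, which carries both kinds of chain on one core protein. The keratan sulfate is therefore largely part of the molecule being tested. Its presence limits what I can say about which chains are active, but leaves the proteoglycan's effect intact.

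I also wonder whether the preparation could simply make cells clump or detach, giving more floating clusters without more founders. At two cells per microlitre in undisturbed wells, encounters should be limited, and merging existing spheres would lower the count. Reduced attachment would matter if the controls lost about two thirds of their colonies to the plastic, but that is unlikely in serum-free suspension culture and would be conspicuous during counting. With an inactive preparation, I would expect counts near 20 at every dose.

I would report that the chondroitin sulfate proteoglycan preparation increased neurosphere formation dose-dependently, reaching threefold at 50 µg/ml, from 20 to 60 spheres/ml, or 1% to 3% of seeded cells. Assigning that activity specifically to the chondroitin sulfate chains, or to survival versus proliferation, would take separate experiments.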